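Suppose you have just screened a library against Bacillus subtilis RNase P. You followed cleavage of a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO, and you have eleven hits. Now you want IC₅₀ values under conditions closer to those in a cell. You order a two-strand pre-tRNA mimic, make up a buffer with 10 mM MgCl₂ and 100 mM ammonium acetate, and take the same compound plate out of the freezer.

Screening data like yours come from forgiving conditions. With a minihelix and abundant magnesium and salt, RNase P can withstand 30% DMSO. With a pre-tRNA mimic and fewer ions, the limit can be about 2%, so expect your 10% to suppress cleavage badly. Normalizing to vehicle wells will conceal that loss.

These limits rest on few assays, so first titrate DMSO from 0 to 10% in the new reaction, dividing each initial rate by the solvent-free rate. If your doses need more than it tolerates, dissolve fresh compound in PEG 200 and check that solvent likewise.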